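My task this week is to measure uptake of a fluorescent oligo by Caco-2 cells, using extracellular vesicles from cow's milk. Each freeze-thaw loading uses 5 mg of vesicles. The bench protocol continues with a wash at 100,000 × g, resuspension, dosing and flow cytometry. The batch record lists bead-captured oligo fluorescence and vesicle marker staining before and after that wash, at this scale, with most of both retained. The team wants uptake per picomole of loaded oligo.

Would the wash cost me the signal? It can when only tens of micrograms are ultracentrifuged and recovery is unknown. In that situation I would apply the unwashed mixture and compare it with equally concentrated free oligo. Here I have milligrams, and the record shows that both vesicles and cargo survive this exact step. I also need purified material to determine the loaded dose. I will wash as written, quantify the retained oligo against standards, dose the cells, and divide their fluorescence above untreated cells by the picomoles applied.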